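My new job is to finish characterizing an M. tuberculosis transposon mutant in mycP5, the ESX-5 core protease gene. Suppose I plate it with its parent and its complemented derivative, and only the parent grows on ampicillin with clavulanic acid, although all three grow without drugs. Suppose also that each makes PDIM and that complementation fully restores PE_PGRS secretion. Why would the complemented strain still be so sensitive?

Viable ESX-5 core mutants can do exactly this, PDIM notwithstanding. With secretion restored, I should treat it as a background defect. The reason is unsettled, and the evidence is thin. Permeabilizing the envelope lets M. marinum survive ESX-5 deletion, so a leaky outer membrane is plausible, but changed peptidoglycan or beta-lactamase activity would fit too. Greater ethidium bromide uptake than in the parent would support a leak, and normal uptake would settle nothing. I will have the mutant sequenced and, for now, assign to mycP5 only what complementation corrects.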